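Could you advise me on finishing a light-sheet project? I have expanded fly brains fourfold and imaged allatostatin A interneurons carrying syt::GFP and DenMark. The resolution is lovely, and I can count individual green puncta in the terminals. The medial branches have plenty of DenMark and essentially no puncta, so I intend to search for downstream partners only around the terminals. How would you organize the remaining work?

Keep the medial branches in your search for now. Expansion improves resolution, but it cannot reveal vesicles that carry too little reporter. In a peptidergic cell, syt::GFP may go mostly to dense-core vesicles. Your crisp terminal puncta could all be peptide stores, leaving you with no evidence that you can detect a clear-vesicle synapse.

I would proceed in this order.

1. Make single-cell clones with a membrane label, so that a passing axon cannot be mistaken for part of a medial branch.
2. Repeat the imaging with nsyb::GFP, DenMark and an allatostatin A antibody. This is the step that matters most.
3. Look medially for nsyb::GFP puncta that lack peptide. These are candidate synaptic outputs. Discount faint, even label in primary neurites, which is probably in transit.
4. Examine candidates in unexpanded tissue by serial immunogold electron microscopy, looking for clear-vesicle clusters or dense bars opposite postsynaptic thickenings.

The reporter bias is inferred from staining in one neuron class, so your branches may prove purely receptive. Until you have checked, describe their output as unresolved.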